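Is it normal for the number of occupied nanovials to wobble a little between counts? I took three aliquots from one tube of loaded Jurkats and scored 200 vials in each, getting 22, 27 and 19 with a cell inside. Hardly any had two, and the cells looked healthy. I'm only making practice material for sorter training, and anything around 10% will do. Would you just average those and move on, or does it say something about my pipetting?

Yes, that's normal, so average them and move on. You have 68 occupied vials out of 600, or 11.3%, with a 95% confidence interval of roughly 9 to 14%. That suits your target.

Nothing here points to your pipetting. When you score 200 vials at this occupancy, chance alone gives a standard deviation of about 4.5 vials, and yours is about 4. Counts anywhere from about 14 to 31 would be unsurprising. Seeing hardly any doubles also fits, since random loading predicts only one or two per 200 vials.

For the training session:

1. Resuspend gently just before taking an aliquot or loading the tube, because nanovials settle quickly.
2. Stain the cells with calcein AM or a similar bright dye if they aren't already labeled, so trainees have an obvious population to gate.
3. Sort a few hundred positives into a well and look at them under the microscope, which gives immediate feedback on the gate and sort settings.

The sorter may report a somewhat different percentage from your manual count, since free cells, debris and cells dislodged during handling all affect it. Gate on single nanovials first and use your 11% as a rough guide.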